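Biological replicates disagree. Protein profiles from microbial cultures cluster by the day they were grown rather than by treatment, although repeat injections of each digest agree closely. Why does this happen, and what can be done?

This is a batch effect arising before injection. Repeat injections show that the instrument is repeatable, but say nothing about growth, lysis or digestion. The likeliest cause is culture state, including inoculum age, density at harvest, medium batch and aeration. Sample preparation comes next, if each day's cultures were processed separately. Instrument drift remains possible if they were also run in day order with repeats back to back.

To separate these, reinject digests from different days in one randomized sequence, then process spare pellets together. If clustering disappears on reinjection, it was the instrument. If it disappears on re-extraction, it was preparation. If it survives both, look at growth and harvest.

Your data may still be usable. If every day includes every treatment, fit day as a blocking factor alongside treatment, for example in limma, after averaging repeat injections. Use batch-corrected values only for plots. If treatments were grown on separate days, no correction can separate the effects and you need to repeat.

Next time, split one culture into control and treatment on each of at least four days. Use one medium batch, standardize the preculture, allow eight to ten exponential doublings and harvest quickly at the same OD. Freeze the pellets, including spares, then prepare everything together and run in randomized order with a pooled quality control sample.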